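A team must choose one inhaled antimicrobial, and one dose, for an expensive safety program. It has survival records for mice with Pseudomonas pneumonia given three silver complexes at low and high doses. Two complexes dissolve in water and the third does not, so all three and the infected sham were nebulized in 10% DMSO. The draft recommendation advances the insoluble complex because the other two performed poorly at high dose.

**1. Do these records justify dropping the soluble complexes?**

No. Sharing a solvent does not cancel its effect, because DMSO appears to interact with dose. It can erase most or all of a soluble silver complex's high-dose benefit and reverse its dose response. The sham contains no drug, so it cannot reveal this. The team may be discarding its best candidate.

**2. What should be run before choosing?**

Retest the soluble complexes in sterile water, and the third in the least DMSO that dissolves its top dose. Give each vehicle a concurrent infected sham. Add bridging arms, meaning the soluble complexes in that DMSO vehicle, at both doses. If mice are scarce, bridge the high dose first.

**3. How do the new data guide the choice?**

Calculate benefit as treated survival minus matching sham survival. At each dose, estimate benefit in DMSO minus benefit in water, with a confidence interval. This checks the interaction directly, which matters because existing evidence is thin. Unless a meaningful difference is excluded, rank compounds only within a vehicle and treat other choices as choices between formulations.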